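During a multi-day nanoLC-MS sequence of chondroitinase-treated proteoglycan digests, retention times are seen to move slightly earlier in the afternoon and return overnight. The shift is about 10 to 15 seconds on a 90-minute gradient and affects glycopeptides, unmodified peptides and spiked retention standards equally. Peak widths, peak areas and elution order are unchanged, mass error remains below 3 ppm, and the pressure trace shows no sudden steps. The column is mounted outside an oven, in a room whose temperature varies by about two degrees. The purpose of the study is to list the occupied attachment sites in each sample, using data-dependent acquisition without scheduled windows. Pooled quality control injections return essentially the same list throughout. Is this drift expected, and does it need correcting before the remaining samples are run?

Yes, this drift is expected, and it does not need correcting. Run the remaining samples as planned.

A column outside an oven follows room temperature, and peptides generally elute slightly earlier from a warmer reversed-phase column. That fits an afternoon shift that reverses overnight and affects all analytes alike. Ten to 15 seconds is less than 0.3% of the gradient, which is well within normal nanoLC performance.

It also has no practical bearing on the result. Attachment sites are identified from precursor masses and fragment spectra, and unscheduled data-dependent acquisition selects peptides whenever they elute. The consistent lists from the pooled controls confirm this. If identifications are later matched between runs, routine retention time alignment will absorb a shift this small.

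Keep the method and the pooled injections as they are. Fitting an oven partway through would change retention, and possibly selectivity, more than the drift does, although one set at 40 to 50 °C would be useful for a future study with narrow scheduled windows. Investigation would only be warranted if the shift began to accumulate instead of reversing overnight, or came with broader peaks, pressure changes or fewer sites in the controls.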